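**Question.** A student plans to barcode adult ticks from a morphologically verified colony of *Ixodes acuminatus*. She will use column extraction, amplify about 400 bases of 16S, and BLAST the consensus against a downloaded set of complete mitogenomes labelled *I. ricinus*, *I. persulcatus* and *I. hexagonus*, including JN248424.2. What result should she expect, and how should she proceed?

**Model answer.** The search can return only names present in its reference set, and the right one is absent. In any such comparison the nearest entry wins. If that entry is the right thing under a wrong name, the false answer earns a flawless score.

One could not deduce which record will do this, but JN248424.2 is a known case. Although it is labelled *I. ricinus*, its 16S region matches *I. acuminatus*. She should expect "*I. ricinus*" at or near 100%, and might wrongly condemn her colony as mixed up.

Neither a record's length nor perfect identity validates its name. She should add several independently identified sequences per plausible species, including *I. acuminatus* vouchers, and build a bootstrapped maximum-likelihood tree of the exact amplicon. JN248424.2 should fall apart from other *I. ricinus*, and be excluded pending verification. She should then confirm with COI, allowing for the proposed synonym *I. redikorzevi*.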